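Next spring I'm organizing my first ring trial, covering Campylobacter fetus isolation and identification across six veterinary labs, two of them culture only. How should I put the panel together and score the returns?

I'd send ten blind samples and score each lab only on what it routinely offers.

1. Include four venerealis (two strong duplicates and two weaker), two subsp. fetus, two lookalikes (C. sputorum and C. hyointestinalis) and two negatives. Choose strains whose phenotype and PCR agree, so culture-only labs aren't penalized. Venerealis, including biovar intermedius, can grow on the standard 1% glycine plate and pass for fetus, so check candidates at several concentrations. Pick venerealis that fails at 1% and fetus that grows above 1.1%.

2. Spike negative sheath washings in Lander's medium, starting around 100,000 CFU/mL for strong samples and 1,000 for weak ones. Code each lab's set differently.

3. Pilot the shipment this winter, because venerealis survival is your biggest risk. If recovery is unreliable, use freeze-dried material, or heavy charcoal swabs for identification alone.

4. Ship overnight on a Monday as UN3373, with temperature loggers. Culture retained sets at dispatch and on the agreed start date.

5. Allow three weeks, and collect methods, glycine concentrations and raw reactions as well as conclusions.

6. Score detection, species and subspecies separately, giving one point per correct result. "C. fetus, referred for subspecies" earns full marks if that is the lab's declared scope.

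7. Announce the pass mark beforehand. I'd require 90% of applicable points, with no false C. fetus positives or missed strong samples. Exclude any sample that fails your stability check.

Six labs are too few for consensus scoring, so use the known contents as the answer. Keep spare panels for retesting after corrective action.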